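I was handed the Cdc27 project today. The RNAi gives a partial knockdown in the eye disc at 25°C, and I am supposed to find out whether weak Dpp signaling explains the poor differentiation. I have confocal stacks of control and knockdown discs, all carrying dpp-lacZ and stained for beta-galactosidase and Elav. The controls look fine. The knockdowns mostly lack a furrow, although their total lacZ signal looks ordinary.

If I wrote "initiation fails despite normal Dpp" tonight, I could be wrong twice. The lacZ reflects dpp transcription, which leaves the cells' response unmeasured. More seriously, I have never seen this knockdown without the reporter. It might make a slow furrow that disappears only when dpp-lacZ is added. My controls can't exclude that, since healthy tissue has slack that depleted tissue lacks.

So I need siblings of four kinds at 25°C: driver, driver plus reporter, driver plus RNAi, and all three together. I'll score furrow frequency, eye field area and Elav-positive fraction, ignoring lacZ. If the RNAi does more damage alongside the reporter, that chromosome is an enhancer. I shouldn't guess why yet. Interference from extra dpp regulatory DNA is untested, and insertion site or background could also do it.

The diagnosis will come from discs lacking the reporter. Posterior medial neurons would tell me the furrow started, and 18°C may make the pattern easier to see. Phospho-Mad in that same genotype will address the Dpp question. If it's unchanged, I'll look at Wingless next.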